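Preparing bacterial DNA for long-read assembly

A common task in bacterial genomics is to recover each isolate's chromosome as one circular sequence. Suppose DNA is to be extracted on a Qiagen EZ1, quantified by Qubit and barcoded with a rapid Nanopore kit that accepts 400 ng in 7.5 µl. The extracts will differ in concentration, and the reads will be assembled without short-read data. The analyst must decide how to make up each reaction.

Dividing 400 ng by the concentration gives a volume that is often too large. Everything in the extract enters the transposase reaction, and more than 2 µl of EZ1 eluate inhibits library preparation. This finding comes from bench experience rather than a documented comparison.

Limiting the volume usually means giving up mass, but the full mass is not essential. About 125 ng of diluted, unpurified DNA can close a Salmonella chromosome, though perhaps less reliably than full input, and routine cleanup brings no detectable gain in depth, read length or closure. This is established for one strain with SQK-RBK004 and R9.4.1 flow cells, so treat the amount as a starting value for other species and chemistries.

Multiply each Qubit reading in ng/µl by two. If the result is well under 125 ng, clean the extract with 1× AMPure beads, elute in 20 µl of water, requantify and use up to 400 ng in 7.5 µl. Make up every other reaction with 2 µl of eluate and 5.5 µl of water.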